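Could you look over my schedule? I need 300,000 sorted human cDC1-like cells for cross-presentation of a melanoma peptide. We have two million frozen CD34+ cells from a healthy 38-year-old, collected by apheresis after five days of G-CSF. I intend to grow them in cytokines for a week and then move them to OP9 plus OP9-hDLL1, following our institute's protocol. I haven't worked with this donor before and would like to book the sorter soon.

A hasty reading of "adult donor" would have you drop the expansion week and rebuild your feeders, giving up useful amplification for no established benefit. Those changes are meant for non-mobilized adult blood, whose progenitors can fail in cytokines alone and yield little on OP9. There, direct seeding onto irradiated human marrow mesenchymal stromal cells and OP9-hDLL1, mixed 3:1, is worthwhile. Your donor received G-CSF, so these are mobilized cells and your schedule suits them.

1. Thaw a small aliquot and record its viable CD34+ count. Published experience with these cultures is mixed, so use this first run to verify performance in your hands.
2. Give it the planned week in your protocol's expansion cytokines. Count again to confirm growth.
3. Prepare OP9 and OP9-hDLL1 the day before transfer, at your usual ratio and density. The second line provides the Notch signal that promotes cDC1 differentiation.
4. Transfer the expanded cells, add your differentiation cytokines and feed on the normal schedule.
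5. Sample at several points in the protocol's harvest window. Count live human HLA-DR+XCR1+CLEC9A+ cells and pick the best day. CD141 by itself is unsafe because monocytic cells can carry it too.
6. Do a trial sort and note what fraction of the gated cells you recover.
7. Calculate the input as 300,000 ÷ (gated cells per originally thawed progenitor × sort recovery). If, for illustration, those values were 5 and 0.6, you would need 100,000 progenitors. Use the count from before expansion so that the yield covers both stages.
8. Start the full culture with some margin, adding wells at the same density, and book the sorter for your chosen day.

Run the peptide assay on the sorted fraction, since other dendritic cells in the culture could also stimulate your T cells.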